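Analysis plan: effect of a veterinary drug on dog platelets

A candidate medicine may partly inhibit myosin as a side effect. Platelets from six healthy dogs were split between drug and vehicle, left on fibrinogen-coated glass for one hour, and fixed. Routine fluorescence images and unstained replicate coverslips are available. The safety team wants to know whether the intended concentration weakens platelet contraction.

Normal shape and adhesion length cannot exclude mild inhibition, so we will test for looser molecular packing. Vinculin STORM with DBSCAN will yield nanocluster area and density (localisations divided by area). STED will yield myosin IIA cluster intensity and actin intensity per bundle width (background-subtracted profile integral divided by full width at half maximum). Inhibition predicts increased cluster area and decreases in the other three measures. Each dog's samples will be processed together and compared as a pair. Transfer to dogs is unproven, so we will benchmark with 3 µM blebbistatin and check forces on microposts.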